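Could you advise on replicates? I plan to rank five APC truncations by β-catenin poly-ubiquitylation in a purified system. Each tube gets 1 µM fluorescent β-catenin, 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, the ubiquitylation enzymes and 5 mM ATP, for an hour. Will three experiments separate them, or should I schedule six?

Before counting replicates, consider how hard you're driving the reaction. Near a ceiling, large differences in activity barely move the output. Chemical modification of a channel pore can behave this way: much less reagent works almost as fast, probably because slow exposure of the site limits the rate.

Your AXIN1-kinase complex will process much of the substrate without APC, crowding the variants together. Even six repeats could leave a partly active truncation looking dead.

Partially inhibit GSK3 in every tube, including the wild-type and no-APC references. Start near 5 µM CHIR-99021 and stop at 30 minutes. At your ATP concentration, this slows the no-APC reaction most, widening APC's effect to about sixfold. Confirm the dose with a 0 to 20 µM pilot, then schedule three independent experiments.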